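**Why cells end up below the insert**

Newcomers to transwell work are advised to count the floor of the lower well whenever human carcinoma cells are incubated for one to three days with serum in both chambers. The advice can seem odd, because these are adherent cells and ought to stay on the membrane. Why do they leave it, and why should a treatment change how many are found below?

Cells grip the membrane through focal adhesions linked to the cytoskeleton. Disrupting actin, vimentin and these adhesions weakens that grip, so more crossed cells fall. Some treatments may also increase crossing, or survival and growth after landing, so a fuller floor alone does not identify the cause. Either way, floor numbers can rise while the underside stays flat.

Empty the lower wells, fix with 70% ethanol, wash twice with PBS, and count eight random fields at 100×. Compare treated and control wells on both surfaces across three independent experiments.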